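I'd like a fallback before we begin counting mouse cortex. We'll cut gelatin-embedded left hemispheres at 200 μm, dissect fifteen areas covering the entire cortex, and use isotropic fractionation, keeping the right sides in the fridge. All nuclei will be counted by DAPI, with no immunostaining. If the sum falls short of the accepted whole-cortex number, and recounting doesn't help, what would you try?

Most people would blame poor antibody labelling in fixed tissue, but your count uses no antibody.

I would look at how often the material is touched before it is measured. A process with many cuts and transfers can forfeit a speck at each, and measuring again only confirms what survived. For you, that means nuclei missing before the fifteen suspensions even exist, so you could wrongly doubt either your mice or the accepted value.

Sectioning and microdissecting fixed cortex can lower the sum by about 25-30%, even when you wash nothing and see nothing escape. Those accumulated specks are the probable cause. Fetch the right hemispheres and count each cortex whole, reproducing the left side's outer borders and white matter treatment. Divide each intact total by the same mouse's regional sum, and multiply its areas by the result before averaging. I'd expect about 1.4. If a right side is unusable, borrow that value, label it an estimate, and allow at least 1.25-1.6, since it rests on little evidence.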